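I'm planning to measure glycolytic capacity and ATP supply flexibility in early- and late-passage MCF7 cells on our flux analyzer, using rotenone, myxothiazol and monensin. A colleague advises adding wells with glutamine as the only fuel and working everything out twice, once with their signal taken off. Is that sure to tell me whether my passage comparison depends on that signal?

Yes, it will show whether your conclusion survives removing that signal. Without those wells you would count it as glycolysis unawares. Sugar-free MCF7 cells can read near zero at baseline, then show about a sixth of the glucose capacity after these drugs, with standard corrections already applied. What nobody has established is that the subtracted number is the true capacity, since glucose-fed cells may not share the signal.

For both passages, starve for 25 minutes and give either 2 mM glutamine alone or 10 mM glucose. Inject 1 µM rotenone with 1 µM myxothiazol, followed by 100 µM monensin, and put cell-free blanks through the same steps.

Should the glutamine wells finish clearly above the blanks, report their apparent capacity and show glycolytic capacity, total capacity and flexibility both ways. Should they match, with cells attached and glucose wells responding, your usual analysis is enough.

If the two versions disagree about passage, measure lactate alongside protons under both fuels during the same post-drug window. Drop any clear surplus of acid, and accept the values that lactate matches.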